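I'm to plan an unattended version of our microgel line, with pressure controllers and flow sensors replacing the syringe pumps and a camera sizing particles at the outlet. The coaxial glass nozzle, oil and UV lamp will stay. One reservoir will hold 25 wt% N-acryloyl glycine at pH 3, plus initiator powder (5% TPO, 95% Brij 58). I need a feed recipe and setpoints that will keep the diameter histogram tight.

Steady flow won't rescue the wrong feed. If I fill the reservoir at the film strength of 0.1 wt% powder, I should expect a diameter CV over 50%. I suspect all that Brij nudges the nozzle toward jetting, although I can't exclude the nanoparticles or stray UV at the tip. Cutting the powder addresses all three.

So the feed gets 0.001 wt%, which is 0.2 mg in 20 g. I'll regulate to 60 µL/h aqueous and 3000 µL/h oil, where the CV should be around 5%, and use the camera to confirm that with the new controllers. I'll cap the oil at 3600 µL/h, because by 4800 the CV is about 15%.

The lit tubing needs to hold about 1 mL to give 20 minutes at that total flow. That's long enough for conversion above 90%, but I'll check the first particles for debris before leaving the line alone.

My instruction to operators will be to hold the powder at 0.001 wt% and answer a weak cure with extra UV time first.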